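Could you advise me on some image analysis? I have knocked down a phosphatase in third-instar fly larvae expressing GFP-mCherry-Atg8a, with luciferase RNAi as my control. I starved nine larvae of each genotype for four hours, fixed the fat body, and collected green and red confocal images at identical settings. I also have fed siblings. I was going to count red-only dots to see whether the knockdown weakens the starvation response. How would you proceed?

Your dots form when tagged Atg8a is recruited to autophagosomes, which glow in both colors. After fusion with lysosomes, acid quenches GFP while mCherry persists, leaving red-only structures.

That reading can fail in garland nephrocytes, which seem to digest the reporter so fast that large labeled vesicles are missing and the red signal is unreliable. There, you would measure whole-cell GFP and take dimming as more autophagy, checking the direction with controls because labs report mixed results. Your tissue is fat body, where the vesicles are large and scorable, so go ahead and count.

1. Code the filenames so that you score blind.
2. Choose size and intensity thresholds on fed and starved controls, and apply them to every image.
3. Count double-positive and red-only puncta per unit cell area.
4. Average within each larva, and compare the starvation response between genotypes using larvae as replicates.

Confirm that starvation increases red-only puncta in your controls. A smaller increase in the knockdown would then suggest reduced flux.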